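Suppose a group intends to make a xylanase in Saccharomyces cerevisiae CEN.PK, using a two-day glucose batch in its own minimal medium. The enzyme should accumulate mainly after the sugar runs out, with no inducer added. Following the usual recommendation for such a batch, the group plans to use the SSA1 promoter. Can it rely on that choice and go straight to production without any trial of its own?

Run a time course in the production medium before committing. SSA1 is the right starting point, but late expression depends on the culture, and a GFP ranking does not guarantee enzyme yield.

A quick screen on ethanol cannot replace this step. In CEN.PK in minimal medium, ADH2 is strong on fresh ethanol, yet about 30-fold weaker when cells consume their own ethanol after exhausting glucose. SSA1 and HXT7 both rise after this diauxic shift. An ethanol screen could therefore steer the group to the wrong promoter.

The check has five steps.

1. Prepare matched GFP reporters for SSA1, HXT7 and ADH2, together with a GFP-free strain for background subtraction.
2. Grow replicate batches with the intended medium, vessel and inoculum.
3. Sample during growth on glucose, around its exhaustion, and at 24 and 48 hours. Record fluorescence and cell density, and assay glucose and ethanol to establish when the shift occurs.
4. Compare expression at harvest, and note how much appears before the shift.
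5. Put the xylanase gene behind the leading promoter and measure enzyme activity in the same process.

The expected timing applies to shake flasks at 30°C, started at an OD600 of 0.2 in yeast nitrogen base without amino acids, with 20 g/L glucose and 100 mM MES at pH 6.0. There, SSA1-driven GFP peaks near 48 hours, with some expression while glucose remains. HXT7-driven GFP reaches a modest peak near 24 hours. Peaking earlier need not mean making more protein, so a one-day process calls for testing both.

ADH2 remains the choice if it turns out to be strong after the shift in the group's medium, or if keeping the gene off on glucose outweighs yield. Failing either condition, the group should build the SSA1 strain first and move to production once the time course and enzyme assay support it.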